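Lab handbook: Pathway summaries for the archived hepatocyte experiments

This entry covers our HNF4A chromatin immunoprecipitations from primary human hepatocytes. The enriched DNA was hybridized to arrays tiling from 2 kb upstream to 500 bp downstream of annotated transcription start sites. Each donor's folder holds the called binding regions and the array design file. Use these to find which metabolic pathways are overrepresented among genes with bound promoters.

The standard practice is to give each region to its nearest gene, which can misplace distal enhancers that skip their neighbors. Data rich in sites beyond 5 kb call for evidence-based links from unextended enhancers, with the nearest gene retained for every unlinked site. These arrays measure only promoters, so standard practice is correct here.

1. Put the regions, probes and annotation on one genome build, because mismatched coordinates produce wrong neighbors.
2. Assign each region to the closest start site. An enhancer map would leave these assignments unchanged.
3. Limit the background to genes represented on the array, since the others had no chance of detection.
4. Test pathways with an adjustment for each gene's tiled length, because genes with several tiled promoters have more opportunities to show binding.
5. Report pathways at FDR < 0.05 to account for testing many sets.
6. Label the findings as promoter binding, since the arrays say nothing about occupancy elsewhere.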